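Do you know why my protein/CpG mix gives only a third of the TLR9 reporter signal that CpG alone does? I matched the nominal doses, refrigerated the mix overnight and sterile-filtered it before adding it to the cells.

My best bet is that the protein and CpG formed complexes or aggregates overnight and the filter removed them, so your cells received less CpG than you calculated. This is especially likely with a basic protein or phosphorothioate CpG, and the mix need not look cloudy. If your CpG control was unfiltered, simple adsorption to the membrane could also contribute, particularly with nylon or small volumes.

The next possibility is that the CpG passes through but stays bound to protein, reducing its availability to TLR9. Less likely, the protein or something in its buffer, such as detergent or azide, is harming the cells or inhibiting the readout.

You can separate these on one plate. Prepare the mix and CpG alone, both fresh and refrigerated overnight, and test each filtered and unfiltered. Add protein alone, CpG with protein buffer, and a viability readout. Use three or four doses below saturation, since a third of the signal does not necessarily mean a third of the dose. For a quicker first look, measure A260 before and after filtration. A large drop supports filter loss, although protein and scattering also contribute, so denaturing PAGE with a nucleic acid stain is a better confirmation.

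If skipping filtration restores the signal, filter the components separately through low-binding PES or PVDF, check their concentrations and combine them aseptically just before use. That is how I would run the next attempt anyway. If only the fresh mix works, drop the overnight hold as well.

If even the fresh, unfiltered mix is weak, titrate the protein down at fixed CpG, or add the two to the wells separately. If the buffer alone suppresses the CpG response, exchange the protein into PBS or another compatible buffer. Suppression of an unrelated stimulus, such as TNF in an NF-kB reporter, would point to a general cell or readout effect. If your protein stock contains LDAO, that detergent may itself precipitate CpG. Evidence is mixed, so check CpG recovery from buffer with and without it after the same hold and filtration.

If this is for a vaccine, also check any animal doses filtered after mixing, because they could be short of both components.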